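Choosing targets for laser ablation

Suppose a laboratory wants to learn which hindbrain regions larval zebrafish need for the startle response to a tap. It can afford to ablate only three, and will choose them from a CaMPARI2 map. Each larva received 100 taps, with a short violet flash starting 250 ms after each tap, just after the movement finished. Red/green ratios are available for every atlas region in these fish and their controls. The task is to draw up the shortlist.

The 250-ms onset is the detail that matters. CaMPARI2 tends to convert best well after a brief movement ends, so this early flash risks a faint, variable map and misplaced ablations. Before choosing targets, repeat the mapping with 250-ms, 405-nm pulses starting 750 ms after each tap. End control pulses as the tap begins, and rank regions by log2(R / median control R), where R is red/green. Experience differs between laboratories, so confirm the usual 500-750 ms window by comparing onsets of 250, 500, 750 and 1,000 ms in known startle regions.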